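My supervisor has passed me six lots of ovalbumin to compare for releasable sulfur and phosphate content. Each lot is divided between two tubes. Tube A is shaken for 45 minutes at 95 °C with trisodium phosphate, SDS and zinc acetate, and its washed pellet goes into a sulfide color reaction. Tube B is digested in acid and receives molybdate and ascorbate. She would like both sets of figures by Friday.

Seeing ascorbate on the same worksheet as a hot alkaline digestion makes me check where it goes. It is a problem when it is heated with the protein as a supposed aid to sulfide release. No such aid is needed, and in NaOH at 80 °C it makes the yield fall steeply.

Here it goes only into tube B, where it reduces phosphomolybdate to give the blue color. The sulfur sample never meets it. Tube A already has what it needs, namely a reproducible alkali, detergent to keep protein out of the pellet, zinc from the outset and ample heating time. I can follow both procedures unchanged.

I will load about 0.5 mg protein into each A tube, carry blanks and sulfide standards through the same handling, and measure at 663 nm. Nanomoles of sulfide divided by milligrams of protein gives µmol/g, which I will list as alkali-labile sulfur. The B tubes get their own phosphate curve, and the two columns can go to her on Friday.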